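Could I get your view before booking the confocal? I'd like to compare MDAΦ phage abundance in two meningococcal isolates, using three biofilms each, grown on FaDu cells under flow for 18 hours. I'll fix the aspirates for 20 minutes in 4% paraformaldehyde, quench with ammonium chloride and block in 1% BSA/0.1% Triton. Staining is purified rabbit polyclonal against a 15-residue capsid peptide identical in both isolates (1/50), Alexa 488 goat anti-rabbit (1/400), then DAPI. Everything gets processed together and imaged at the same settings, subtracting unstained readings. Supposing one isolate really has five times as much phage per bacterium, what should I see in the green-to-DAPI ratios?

Green fluorescence should track accessible capsid protein, while DAPI approximates bacterial number. The peptide is identical in both isolates and processing is shared, so antibody affinity and fixation effects should largely cancel.

Nonspecific antibody binding would survive subtraction of unstained readings and compress the difference. For illustration, background equal to a quarter of the weaker isolate's specific signal turns fivefold into 4.2-fold, and background equal to that signal still leaves threefold. Hiding the difference would require background several times stronger, which is unlikely with a purified anti-peptide antibody, blocking and a highly repeated capsid target. A prophage-negative sample would measure this contribution if an exact fold change matters.

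Aspirates may also contain FaDu nuclei, each holding roughly as much DNA as a few thousand meningococcal genomes. These could distort whole-field DAPI totals, but they are easily distinguished from cocci by confocal microscopy and left out of the measured regions.

The richer isolate should therefore show a clearly higher green-to-DAPI ratio, approaching fivefold and probably somewhat below it. Booking the confocal is reasonable, with ratios measured over bacterial aggregates and settings chosen so that the brighter isolate does not saturate the detector.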